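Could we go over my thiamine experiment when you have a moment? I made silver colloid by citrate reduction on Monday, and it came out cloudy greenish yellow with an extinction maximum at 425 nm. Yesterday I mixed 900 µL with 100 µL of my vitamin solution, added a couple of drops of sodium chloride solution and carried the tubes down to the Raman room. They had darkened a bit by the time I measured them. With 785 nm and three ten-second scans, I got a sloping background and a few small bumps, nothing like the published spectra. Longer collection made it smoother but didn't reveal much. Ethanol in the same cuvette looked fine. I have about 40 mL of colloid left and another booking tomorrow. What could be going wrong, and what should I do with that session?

I suspect the aggregation step, most likely too much salt followed by too long a wait. Cloudy greenish yellow with a 425 nm maximum is normal for citrate silver, and the ethanol result suggests the instrument is fine.

There are three main possibilities:

- The aggregates grew too large or settled before measurement. Use pipetted salt and mix beside the instrument. Slight darkening can also mean too little aggregation, so test a range.
- Thiamine isn't adsorbing well. Chloride competes for the surface, and binding depends on pH. Try magnesium sulfate, and compare your usual mixture with one near pH 8 to 9, made just before reading because thiamine degrades in alkali.
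- The concentration or sample is unsuitable. Start with pure thiamine at 10 µM final, then try 1 and 100 µM. If your solution comes from a tablet, other ingredients may fluoresce or coat the silver.

For tomorrow, bring fresh 100 µM thiamine, 1 M sodium chloride, 0.1 M magnesium sulfate, dilute sodium hydroxide, pH paper and a positive control such as 10 µM adenine or crystal violet. This plan needs under 20 mL of colloid:

- First, mix 900 µL of colloid with 100 µL of control and 20 µL of sodium chloride, and read it with your existing settings. Adenine should give a strong band near 733 cm⁻¹.
- Next, test thiamine with 10, 25 and 50 µL of sodium chloride, reading at 1, 3, 5 and 10 minutes. Include a tube without salt, since thiamine can aggregate the colloid itself. If that tube darkens but reads weakly, try tenfold less thiamine in fresh colloid, because an excess of a cationic analyte may give poorly enhancing aggregates.
- If it's still weak, try 20 µL of magnesium sulfate, then vary pH and concentration.
- Finally, repeat the best condition three times and run a water blank, so you don't mistake citrate bands for thiamine.

If only the control works, concentrate on thiamine adsorption. If the control fails at every salt level, borrow or make fresh colloid, because longer collection won't help.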